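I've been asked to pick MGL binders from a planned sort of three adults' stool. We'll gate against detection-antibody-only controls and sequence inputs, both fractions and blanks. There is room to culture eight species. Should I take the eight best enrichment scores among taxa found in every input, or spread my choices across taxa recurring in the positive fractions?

Antibody background is the obvious concern, but the gating controls cover that.

What bothers me is that the first option imposes an all-or-nothing qualification. Real cases too faint to meet it get counted as negatives. HIV antibodies that plateau below half-inhibition suffer this way, appearing inactive under a 50% rule.

My qualification would be visibility before sorting. Rare cells and intact contaminants can both bind without meeting it, so I would undercount binders and favour common residents.

I'll take the second route, with two lists. Well-measured taxa get scores. Those undetected in inputs but recurring across donors' positives stay unscored, and move down if blanks contain similar levels. A skin corynebacterium stays eligible, because doubting its source tells me nothing decisive about its surface. I'll culture from both lists, titrate MGL, and require that 100 mM GalNAc and 10 mM EGTA each reduce staining.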